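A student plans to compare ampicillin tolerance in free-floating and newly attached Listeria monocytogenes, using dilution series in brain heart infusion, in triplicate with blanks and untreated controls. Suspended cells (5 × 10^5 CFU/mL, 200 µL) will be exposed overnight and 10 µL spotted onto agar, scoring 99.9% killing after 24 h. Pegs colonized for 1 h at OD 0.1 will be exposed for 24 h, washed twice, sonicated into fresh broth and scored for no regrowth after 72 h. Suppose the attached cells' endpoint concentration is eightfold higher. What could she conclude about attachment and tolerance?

The two endpoints demand different amounts of killing. Each suspension well starts with 100,000 cells, and a 10 µL spot samples 5,000 of them. The 99.9% threshold therefore allows about five colonies, or 100 survivors per well. An OD of 0.1 is roughly 10^8 CFU/mL, so a peg might collect roughly 10^5 to 10^6 cells in an hour. Because one recovered survivor can cloud broth within 72 h, the peg endpoint requires about five to six logs of killing, against three for the suspension.

That gap matters because ampicillin kills Listeria slowly, and its killing rate levels off at a few multiples of the MIC. A day's exposure often achieves only around two to three logs. On such a flat concentration response, demanding even one extra log could shift the endpoint eightfold or more without any physiological change. Longer peg exposure and washing losses work in the opposite direction, but cannot be assumed to cancel this.

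Carryover is probably secondary. A spot from a 10 µg/mL well delivers 0.1 µg, which diffuses below inhibitory levels within roughly a millilitre of agar. At much higher concentrations it could suppress colonies and exaggerate killing in suspension.

She could conclude only that clearing pegs took eight times the concentration needed for a three-log reduction in suspension. Equally tolerant cells could give this result, so it does not show that attachment increases tolerance. She should count starting cells on sonicated pegs, match inocula and exposure times, wash out the drug, and plate both populations to compare log reductions over time at the same detection limit.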